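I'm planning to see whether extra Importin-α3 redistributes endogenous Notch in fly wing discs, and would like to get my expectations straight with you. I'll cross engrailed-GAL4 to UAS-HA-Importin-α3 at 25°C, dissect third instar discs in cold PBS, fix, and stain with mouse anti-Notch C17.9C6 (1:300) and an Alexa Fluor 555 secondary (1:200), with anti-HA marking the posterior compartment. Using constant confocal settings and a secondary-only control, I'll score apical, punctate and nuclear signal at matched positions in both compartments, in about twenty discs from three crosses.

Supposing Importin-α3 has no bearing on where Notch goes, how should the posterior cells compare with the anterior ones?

Posterior cells will contain both GAL4 and an overexpressed protein, so either burden could in principle disturb Notch independently of importin function. To mimic redistribution, however, it would have to alter epithelial polarity, endocytosis or survival across much of the compartment. Engrailed-GAL4 at 25°C ordinarily supports essentially normal disc development, and a soluble importin does not load the secretory route used by Notch. An effect large enough to score is unlikely.

Notch also has its own spatial pattern, varying around the dorsoventral boundary and provein territories, while disc curvature shifts the apical plane. These features could create local differences, but there is no strong compartment-wide difference in its subcellular distribution, and comparing matched positions and depths largely deals with them.

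If Importin-α3 has no bearing on Notch localisation, posterior cells should therefore look essentially like their anterior counterparts. C17.9C6 recognises the intracellular domain and should show a strong apical mesh outlining the cells, scattered cytoplasmic puncta and little or no detectable nuclear signal in both compartments, since cleaved nuclear Notch is scarce and short-lived. None of the three scores should show a consistent step at the edge of the HA domain.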